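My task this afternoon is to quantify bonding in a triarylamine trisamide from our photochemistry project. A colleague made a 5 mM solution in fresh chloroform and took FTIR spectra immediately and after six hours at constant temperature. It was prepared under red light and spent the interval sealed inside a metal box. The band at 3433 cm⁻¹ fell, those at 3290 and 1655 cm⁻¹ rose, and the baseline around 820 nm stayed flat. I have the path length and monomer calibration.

Free N–H loss would give me only an upper bound if light had made radical cations, which also alter their neutral neighbours' spectra. This solution sat in darkness and has no 820 nm absorption, so that cause is absent. The growing bands fit ordinary stacks, which can form unaided at this concentration.

I will apply α = 1 − A/(cℓε) as usual, inserting each integrated free N–H area, the total concentration, the path length and the calibrated absorptivity. I will report both values as bonding estimates and their difference as the increase on standing.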